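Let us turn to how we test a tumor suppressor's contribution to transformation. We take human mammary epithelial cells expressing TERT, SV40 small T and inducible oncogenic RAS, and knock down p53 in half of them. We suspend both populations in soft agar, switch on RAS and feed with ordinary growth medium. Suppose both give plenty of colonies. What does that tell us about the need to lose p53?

It tells us little so far. Ordinary medium supplies EGF, insulin and hydrocortisone, and their constant presence can let cells form colonies despite working p53. To expose the dependence, wash the cells and omit all three from the agar and overlay for the first three days, with RAS induced throughout. Then resume complete feeding. Expect control colonies to become scarcer, leaving the knockdown well ahead. Because support comes from a single cell system, compare both schedules yourself, and describe any difference as p53-dependent colony formation after transient supplement deprivation.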